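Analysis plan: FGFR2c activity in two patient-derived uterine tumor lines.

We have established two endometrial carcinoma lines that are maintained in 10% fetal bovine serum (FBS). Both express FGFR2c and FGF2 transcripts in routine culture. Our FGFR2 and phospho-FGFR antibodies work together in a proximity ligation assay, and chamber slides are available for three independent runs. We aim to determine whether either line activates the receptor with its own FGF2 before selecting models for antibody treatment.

The primary analysis will use cells kept in 10% FBS, with starvation as a parallel comparison. Overnight starvation can reduce endogenous FGF2 while sparing the response to added ligand, producing a false negative beside a successful positive control. Evidence for this is narrow, and other labs find FGF loops that persist without serum in other cell types, so we will check each line separately.

**Sample preparation**

1. We will grow cells for about 48 hours to 60–70% confluence, wash them, and supply fresh 10% or 0.5% FBS for 16 hours.
2. For the last 30 minutes, wells in each arm will receive vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib. All will contain 5 µg/mL heparan sulfate.
3. Extra full-serum wells will receive neutralizing anti-FGF2 or matched IgG overnight, from a species the assay probes do not recognize. We will titrate from 25 µg/mL, a dose borrowed from organoid growth assays.
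4. After 30 minutes in 4% paraformaldehyde, we will perform proximity ligation with single-antibody controls. Wells without added ligand from both arms will be stained for FGF2.

**Decision rules**

The outcome will be puncta divided by nuclei. High, inhibitor-sensitive basal signal with cellular FGF2 will count as consistent with a loop, even if added FGF2 contributes little, since activation may be near maximal.

If starvation lowers both FGF2 and basal signal, and added ligand restores phosphorylation, we will suspect an interrupted loop. We will accept a starved negative only where ligand expression is preserved.

Because serum may itself supply activators, we will test whether signal survives washing and a final 30 minutes in low serum. We will attribute it to the cells' own FGF2 only if both neutralization and FGF2 knockdown reduce it.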